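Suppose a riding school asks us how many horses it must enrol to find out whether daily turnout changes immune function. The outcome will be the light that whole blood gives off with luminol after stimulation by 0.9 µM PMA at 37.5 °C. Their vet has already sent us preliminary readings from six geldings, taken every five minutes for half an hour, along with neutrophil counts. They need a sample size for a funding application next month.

Ordinarily you would estimate the variation in those readings and feed it into a power calculation, but these readings probably stop well before the response peaks. Half an hour suits badgers or pigs, whose signal tops out after 10–15 minutes. Equine blood treated this way takes roughly 50–60. On the rising slope, a horse that is merely slow looks weak, so your variance mixes differences in timing with differences in strength. You would be sizing the project for the wrong outcome, and extra horses cannot repair that.

So ask for new preliminary data. Have the vet start each assay within half an hour of the draw and keep reading at five-minute intervals for 90 minutes or more. Plot every curve. Does it come down? If its highest point is near the end, go longer. That check matters because the timing is not well established in healthy horses.

Only then express the readings per neutrophil and fit a mixed model with horse as a random intercept and autoregressive errors. Use those variance estimates to simulate power for the smallest difference worth detecting, and budget for the longer runs.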